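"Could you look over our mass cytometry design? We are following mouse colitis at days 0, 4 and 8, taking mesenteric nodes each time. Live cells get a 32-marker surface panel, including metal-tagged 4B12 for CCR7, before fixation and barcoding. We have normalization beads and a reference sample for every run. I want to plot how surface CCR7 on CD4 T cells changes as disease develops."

Add paired acid-washed and mock-washed aliquots at every time point. Colitis may alter CCL19 levels, and bound CCL19 hinders 4B12 whatever its label, creating apparent receptor loss that beads cannot correct.

Before staining or fixing, give one aliquot 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize immediately, wash twice and stain both alike. If dim samples recover to washed day 0 levels, masking is likely.

Laboratories disagree about this effect, so first verify that cold CCL19 loading dims your signal and stripping restores it without damage.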